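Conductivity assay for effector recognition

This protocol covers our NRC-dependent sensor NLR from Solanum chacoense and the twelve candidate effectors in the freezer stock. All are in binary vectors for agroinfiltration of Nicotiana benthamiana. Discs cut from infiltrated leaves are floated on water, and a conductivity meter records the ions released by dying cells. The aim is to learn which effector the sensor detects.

Most people would use wild-type leaves and try a weaker promoter if background leakage were high. However, a foreign sensor can activate N. benthamiana's own NRC helpers without any effector, even at moderate expression. Subtracting background cannot recover a signal from discs that are already dead.

1. Express the sensor alone in wild-type and nrc2/3/4 knockout plants. Extra leakage only in wild type implicates the resident helpers. If the sensor is quiet and functional in wild type, stay there.
2. Otherwise, work in the knockout, because adding a helper to wild type leaves the troublesome ones present.
3. Test 35S-driven S. chacoense NRCs individually, with and without the sensor. Keep one that stays at empty-vector conductivity, since donor helpers can also misfire.
4. Check that helper with a known compatible sensor and effector, because an inactive helper also looks quiet.
5. Co-deliver sensor, chosen helper and one effector, starting at OD600 0.2. Compare leakage with sensor plus helper alone to isolate the effector's contribution.
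6. Retest hits with an unrelated sensor and the same helper. Baseline leakage shows that the response requires your sensor.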